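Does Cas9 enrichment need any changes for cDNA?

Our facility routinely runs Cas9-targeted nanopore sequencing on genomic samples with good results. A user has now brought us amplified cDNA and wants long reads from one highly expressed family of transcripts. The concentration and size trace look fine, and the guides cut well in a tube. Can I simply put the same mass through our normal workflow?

You'd probably find over half your pores stuck on adapter. Equal mass means far more ends, whose 3′ hydroxyls appear to ligate despite dephosphorylation.

Terminate them beforehand, which removes nearly all that signal. Use 2 µg cDNA, 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL (37 °C, two hours). Heat-kill, bead-clean and start your workflow. Between cutting and tailing, destroy Cas9 with protease, then inactivate that too, for roughly quadruple the yield. This is unproven beyond R9.4.1, so watch your pore states after loading.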